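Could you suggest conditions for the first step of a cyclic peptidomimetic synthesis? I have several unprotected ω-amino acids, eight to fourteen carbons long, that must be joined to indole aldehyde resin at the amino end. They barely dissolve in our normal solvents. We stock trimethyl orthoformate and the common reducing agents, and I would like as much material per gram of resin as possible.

Choose 3 Å molecular sieves as your dehydrating agent. Orthoformate looks more compatible with the acidic solvent you need, but expect only about a third as much loading. That estimate is thinly supported, so check both on one linker.

Dissolve 20 equivalents of amino acid in glacial acetic acid, then combine with resin in dry methanol to reach 3:2 acid/methanol. Include 5 g of sieves per 150 mg of resin and shake at 37 °C for 18 hours. Remove the sieves, then reduce with 30 equivalents of NaBH3CN for 18 hours at room temperature. Vent in a hood for hydrogen and HCN, and collect liquids as cyanide waste.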